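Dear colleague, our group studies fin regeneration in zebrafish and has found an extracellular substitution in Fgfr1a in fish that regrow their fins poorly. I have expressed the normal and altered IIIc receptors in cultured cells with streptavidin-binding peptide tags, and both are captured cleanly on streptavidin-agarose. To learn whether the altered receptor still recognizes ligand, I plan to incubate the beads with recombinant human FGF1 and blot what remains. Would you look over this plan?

I would change the ligand to FGF2 before you begin. FGF1 can attach strongly to streptavidin-agarose regardless of which animal supplied the receptor. An inactive fish receptor could therefore seem to bind, and you might wrongly dismiss a binding defect. Do not let the more basic character of FGF2 put you off.

First, pilot the normal receptor beside an equal amount of receptor-free resin. Incubate both with 5 µg FGF2 at 4°C for an hour. Wash using lysis buffer with Nonidet P-40 at 0.3%, then PBS, and elute in Laemmli buffer. Detect FGF2 and the tagged receptor.

Next, inspect the contrast. These conditions rest on limited evidence and may need adjusting for zebrafish protein, so continue only when receptor beads recover much more ligand than resin alone. Vary bead volume and wash number if necessary.

Finally, compare the two receptors, subtracting the resin-only signal from each ligand band and dividing by the receptor captured. If they look alike, repeat with progressively less FGF2, since saturation can conceal a weaker interaction.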